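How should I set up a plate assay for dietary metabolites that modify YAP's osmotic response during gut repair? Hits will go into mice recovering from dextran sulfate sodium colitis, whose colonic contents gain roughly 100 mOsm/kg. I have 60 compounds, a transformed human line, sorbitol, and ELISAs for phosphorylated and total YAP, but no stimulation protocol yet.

You are choosing an artificial trigger to represent a natural one. Different strengths of one trigger can work through different machinery, and a screen finds modifiers of whichever machinery is running.

Copy the customary 0.2 to 0.5 M sorbitol and you will screen against rising YAP phosphorylation. Your mice experience the equivalent of just 0.1 M, where phosphorylation can instead fall, through OXSR1, and target genes switch on. You could miss the very compounds you want.

Build the assay around 0.1 M for 20 minutes, adding one volume of 1 M sorbitol in medium to nine in the well. Reports of the mild response are mixed, so first run 0, 0.05, 0.1, 0.2 and 0.4 M and check CYR61 induction. If the assay window is narrow, add replicates, because doubling the sorbitol may invert the signal.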